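On Tween 80 agar, a strain of the skin yeast Malassezia furfur may stay pale despite being given tryptophan, the raw material for its pigment. On a suitable malt and bile medium, it browns. The first agar possibly fails because it contains no added sulfur.

A Corynebacterium strain lacking lactate dehydrogenase can be misjudged too. It grows badly in oxygen-limited fermentors without urea, but recovers with it, possibly through extra nitrogen or carbon dioxide. In each case the obvious food is present, and what looks like a limit of the organism depends on the rest of its supplies.

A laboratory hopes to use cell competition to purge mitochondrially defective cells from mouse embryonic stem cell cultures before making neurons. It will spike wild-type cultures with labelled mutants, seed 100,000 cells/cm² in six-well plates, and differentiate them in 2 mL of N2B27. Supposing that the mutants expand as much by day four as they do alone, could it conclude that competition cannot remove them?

This plan also judges a capacity without establishing that the medium can support it. The heavily loaded well stands in for the incomplete agar or broth, and purging for pigment or growth. A workable method might be rejected.

The direction of the error has to be learned from these cells themselves, for deprivation benefits the defective ones. They rely on the integrated stress response, and are eliminated when uptake of extracellular proline represses it. Crowding probably exhausts proline, switching competition off.

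The conclusion should therefore wait for a trial at low density, where elimination tends to be strongest. Independent results are mixed, so compare 10,000, 20,000 and 40,000 total cells/cm² with the original seeding. Replace a fixed volume of medium containing 0.2 mM proline daily. Generous supplementation is unsafe here, because an additional 0.5 mM also kills wild-type cells. On days three and four, compare mutant expansion with that in density-matched monocultures, and judge purging at the best density that leaves those monocultures healthy.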